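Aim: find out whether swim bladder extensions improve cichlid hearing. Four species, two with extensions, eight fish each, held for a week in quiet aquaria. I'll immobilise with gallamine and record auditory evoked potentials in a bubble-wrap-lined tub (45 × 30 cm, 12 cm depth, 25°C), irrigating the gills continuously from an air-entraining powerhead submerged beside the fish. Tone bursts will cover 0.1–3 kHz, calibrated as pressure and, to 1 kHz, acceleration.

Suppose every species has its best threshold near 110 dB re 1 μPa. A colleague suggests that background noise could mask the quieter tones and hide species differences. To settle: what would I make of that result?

I picture the fish leaving a week of quiet, being immobilised, and lying centimetres from a running motor that chops air into bubbles. Its otoliths are shaken by vibration and flow, while its swim bladder picks up hum and bubble noise across much of my test range. This continues through every tone. Bubble wrap cannot exclude a source inside the tub, and averaging cannot recover a neural response that masking has suppressed.

Would the noise be loud enough? I'd expect a cichlid with effective extensions to reach roughly 70–90 dB, so I need about 20–40 dB of masking. If tones must exceed the noise spectrum level by roughly 20 dB, a background near 90 dB re 1 μPa²/Hz would suffice, which is quite plausible beside this pump. Extensions would deliver more noise along with more tone, erasing their advantage. As the minutes pass, the most sensitive fish might also develop a temporary threshold shift, though masking alone could explain the result.

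I could suspect gallamine, but paralysis with irrigated gills should leave the fish oxygenated and its auditory responses largely intact, with nothing like that loss.

So I think my colleague is right: I'd read the shared 110 dB as a probable masking floor that cannot show whether extensions help. I'd switch to gentle, bubble-free gravity irrigation from a remotely aerated reservoir, measure noise spectra at the fish's head under both arrangements, and retest rested fish. I'd expect thresholds to fall most in species with extensions, revealing their advantage from several hundred hertz upward.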